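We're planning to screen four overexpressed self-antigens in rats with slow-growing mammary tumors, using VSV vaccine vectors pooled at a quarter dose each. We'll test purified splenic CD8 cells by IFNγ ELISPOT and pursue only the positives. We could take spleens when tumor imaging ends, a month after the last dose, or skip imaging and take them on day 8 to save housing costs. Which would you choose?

The cheaper option makes a final judgment at a time suited to the quickest response in the animal. Under such a deadline, things that are merely slow get listed as things that don't happen. Prion researchers face this with brain slices: tissue from normal mice seems spared if examined on a schedule adapted from fast-degenerating, engineered tissue, though it loses neurons later.

For you, the quick response is the one against VSV, and the casualty could be a worthwhile antigen.

In mice with liver tumors, CD8 responses to a VSV-encoded self-antigen can build between days 10 and 30, for uncertain reasons, and at a pooled dose may show only late. In rats that is a suspicion, but enough for me to choose the month. Include time-matched irrelevant-antigen controls, make sure they can survive that long, and record deaths. A small day 8 cohort would help reveal whether your responses rise or fall. Reject nothing on that cohort alone, and retest late negatives individually at full dose.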